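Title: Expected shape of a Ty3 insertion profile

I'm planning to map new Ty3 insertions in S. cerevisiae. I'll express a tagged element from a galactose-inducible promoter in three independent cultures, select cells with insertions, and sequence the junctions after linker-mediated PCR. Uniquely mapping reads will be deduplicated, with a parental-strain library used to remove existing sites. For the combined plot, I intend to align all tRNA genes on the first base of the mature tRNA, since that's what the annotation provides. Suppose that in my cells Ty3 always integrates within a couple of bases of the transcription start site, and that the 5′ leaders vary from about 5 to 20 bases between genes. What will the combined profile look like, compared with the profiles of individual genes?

Let's draw a single gene with the first mature base at zero and the transcription start one leader length upstream. With an 8-base leader, insertions cluster around −8, give or take two. With a 17-base leader, they cluster around −17. When we stack genes on the mature end, we keep those different offsets, so precise targeting at each gene becomes a spread in the combined plot.

Could galactose induction loosen the targeting? It raises the number of events, but Ty3 is still directed by its interaction with the Pol III initiation machinery. More to the point, we have stipulated that integration in these cells always occurs at the start site. Induction might alter which genes receive most insertions, changing their weights, but it cannot broaden their individual peaks under that assumption.

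We should also consider how reads become positions. Ty3 makes a five-base target duplication, so opposite orientations can give junction coordinates about four or five bases apart. Using the duplication's midpoint and orienting every gene in its direction of transcription removes that artificial doublet. Deduplication can flatten peaks if we collapse on the junction alone, because independent insertions really do share positions. Using shear points or molecular tags preserves more of the counts. Neither effect would spread a single gene across the whole leader range.

So we expect each gene to show a tight cluster a few bases wide, while the combined profile forms a broader, possibly lumpy band about 5 to 20 bases upstream of the mature tRNA, with edges near −3 and −22. Its shape will mainly be the distribution of leader lengths, weighted by the insertions recovered at each mappable gene. That width does not indicate imprecise integration, and realigning on independently measured transcription starts should collapse it to one narrow peak.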